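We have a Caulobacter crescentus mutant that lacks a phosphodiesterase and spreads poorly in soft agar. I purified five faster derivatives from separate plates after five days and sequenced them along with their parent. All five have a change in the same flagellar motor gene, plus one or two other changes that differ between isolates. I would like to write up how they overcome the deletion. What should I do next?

First, take independent wild-type colonies through identical plates, purify their edges, and sequence those isolates and their parent. Soft agar can select faster spreaders even among normal swimmers, so five hits do not establish suppression. If the motor gene mutates there too, at any position, it probably reflects adaptation to the plate, although it may still contribute. A few negative controls cannot exclude this.

Then group the changes found only in your mutant's derivatives by pathway. Different genes that all counteract the deletion are strong leads. Call them candidates until you have rebuilt them in the unselected mutant.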